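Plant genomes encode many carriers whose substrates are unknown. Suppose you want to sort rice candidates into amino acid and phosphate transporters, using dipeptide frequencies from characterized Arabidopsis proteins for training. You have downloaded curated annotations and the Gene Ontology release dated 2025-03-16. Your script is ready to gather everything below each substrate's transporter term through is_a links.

First make the script print each term that contributes proteins, with its definition. Ask whether that activity moves your substrate across a membrane. The ontology itself can misclassify an activity, allowing perfectly curated proteins into the wrong class.

In this release, GO:0004970 brings glutamate-gated channels into the amino acid class, although their cargo is inorganic ions. Plant glutamate receptor-like proteins can enter this way. Exclude that term and its descendants, along with any other branch that fails your reading. Only then gather training proteins, using direct annotations, because propagated lists may preserve the error.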